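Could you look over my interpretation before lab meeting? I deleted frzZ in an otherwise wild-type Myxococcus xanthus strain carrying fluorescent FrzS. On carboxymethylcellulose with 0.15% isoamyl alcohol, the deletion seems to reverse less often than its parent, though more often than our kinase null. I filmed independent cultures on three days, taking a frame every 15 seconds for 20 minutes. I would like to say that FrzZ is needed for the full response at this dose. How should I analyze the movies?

Your reading is the right one, and a standard comparison will test it. Few reversals at a high dose can be deceptive when a strain has lost a brake, such as the FrzE receiver domain. Strong stimulation can then suppress switching, apparently by producing too much signal. Your strain retains that brake and lacks only an amplifier, so its lower rate can be read as weaker output.

Code the movies so that you score them blind. Keep cells you can follow for at least 10 minutes, and count a direction change only when FrzS changes poles, which excludes stick-slip movements. For each culture, divide the verified count by the total tracked time, keeping cells with no reversals in the denominator.

Next, estimate the ratio of the deletion's rate to the parent's, with a confidence interval based on independent cultures. Show the kinase null beside them to indicate how much response remains. If the ratio is clearly below one, say that FrzZ is needed for the full reversal frequency at this dose. That claim requires no further strains or doses.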